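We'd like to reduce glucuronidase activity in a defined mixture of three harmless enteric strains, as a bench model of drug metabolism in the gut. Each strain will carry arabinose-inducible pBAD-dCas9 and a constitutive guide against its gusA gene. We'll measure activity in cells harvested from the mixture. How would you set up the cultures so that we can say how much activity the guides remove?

Find out whether you need arabinose before making it part of the model. In E. coli BL21(DE3) with pBAD-dCas9 in LB, the customary 0.2% lowers GusA even without a guide, mimicking knockdown and shrinking the range beyond what a matched control can repair. Treat that as a risk in your community. Uninduced pBAD-dCas9 does lower GusA in mixed cultures, although knockdown can be weaker.

Assemble a no-guide mixture and a strong-guide mixture at the same strain ratios. Grow each in your medium with 1 mM p-nitrophenyl glucuronide, both with and without 0.2% arabinose. Include a no-guide mixture with neither additive as the baseline. Record growth, and assay washed, permeabilized cells. Within each condition, the fraction removed is 1 − (guide activity ÷ no-guide activity), using density-corrected values.

If uninduced knockdown is weak, first try raising arabinose from very low doses, keeping a dose only if it helps while sparing control activity. If the uninduced guide mixture already sits near baseline, run the model without arabinose.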